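How can a cell lose something useful and show no sign of it?

In prostate cancer cells given an androgen receptor blocker, knocking down the receptor delays the formation of stress granules, which are clumps of RNA and protein. Harsh chemical stress conceals the delay, probably by driving assembly so hard that the receptor's help is unnecessary.

Platelets spread on coated glass pull much less when their motor protein, myosin, is mildly inhibited. Their shape barely changes, probably because a little motor activity is enough to build a normal-looking cell. In both cases, one measurement stays full while something behind it declines.

**Exercise**

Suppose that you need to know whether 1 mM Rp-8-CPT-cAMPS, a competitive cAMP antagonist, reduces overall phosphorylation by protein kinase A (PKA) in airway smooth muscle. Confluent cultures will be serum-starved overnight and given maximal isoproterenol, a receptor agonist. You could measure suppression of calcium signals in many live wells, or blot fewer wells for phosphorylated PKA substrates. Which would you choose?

**Solution**

The first option infers an activity from one of its consequences, under the strongest available input. If that consequence levels off early, it cannot register a partial loss. Maximal isoproterenol corresponds to harsh stress, calcium suppression to platelet shape, and phosphorylation to pulling force. The calcium assay could therefore make an effective antagonist seem inert. Gentler stimulation, which exposes the granule delay, would not fully solve this problem, since calcium control may use only a small part of the cell's PKA.

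Choose the blot, because each readout has its own reserve. In vascular smooth muscle, this antagonist abolishes phosphorylation evoked by 8-Br-cAMP and partly reduces that evoked by prostaglandin, while maximal calcium suppression survives. For airway cells, that is a suspicion to test. Match isoproterenol and 8-Br-cAMP doses for band intensity, run each with and without antagonist, and include unstimulated wells. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without it).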